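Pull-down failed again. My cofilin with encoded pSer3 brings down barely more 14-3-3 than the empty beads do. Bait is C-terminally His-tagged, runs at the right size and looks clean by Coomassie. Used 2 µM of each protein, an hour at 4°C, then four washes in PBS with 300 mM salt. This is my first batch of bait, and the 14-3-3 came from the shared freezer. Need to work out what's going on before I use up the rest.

First check that the bait is phosphorylated, which Coomassie can't tell you. Run 1 µg on Phos-tag with and without lambda phosphatase, or get an intact mass.

If the phosphate is missing, remake it in a ΔserB host and purify with phosphatase inhibitors.

If it's there, you're probably washing away a weak interaction. Ser3 isn't a classical 14-3-3 site, and phosphate and high salt both weaken binding. Try small reactions with 10 to 20 µM 14-3-3 in HEPES, 100 mM NaCl and 20 mM imidazole, with two quick washes and dephosphorylated bait as a control.

Check the 14-3-3's isoform and tag (a His tag would bind the beads), and test it against a known phosphorylated partner. If only that control binds, try NMR or fluorescence anisotropy, as direct cofilin binding may be very weak.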